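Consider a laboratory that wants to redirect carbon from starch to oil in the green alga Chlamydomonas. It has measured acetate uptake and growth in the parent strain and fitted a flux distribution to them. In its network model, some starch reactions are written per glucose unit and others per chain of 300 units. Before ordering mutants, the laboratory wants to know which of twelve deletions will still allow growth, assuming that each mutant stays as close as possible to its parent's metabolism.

The mixture of per-unit and per-chain reactions deserves attention. Multiplying a reaction's coefficients by 300 divides its flux by 300 without changing the chemistry. Any sum of absolute or squared flux changes then treats that reaction as cheap to alter, so notation can decide even whether a mutant survives.

Minimization of Metabolites Balance (MiMBl) compares metabolite turnovers, in which the factor cancels. Split reversible reactions into nonnegative directions in both the stoichiometric matrix S and the parent fluxes w. For every intracellular metabolite, including cofactors, define tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ. Minimize Σₘ|tₘ(v) − tₘ(w)| subject to Sv = 0, the bounds, and zero flux through deleted reactions. Check that no reaction runs both ways at once, then read the biomass flux.

Repeat with other parent distributions that fit equally well, because acetate uptake and growth leave many internal fluxes undetermined. Independence from scaling is proven, but evidence of accuracy is thin and comes from yeast, so test the predictions against known algal mutants first.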